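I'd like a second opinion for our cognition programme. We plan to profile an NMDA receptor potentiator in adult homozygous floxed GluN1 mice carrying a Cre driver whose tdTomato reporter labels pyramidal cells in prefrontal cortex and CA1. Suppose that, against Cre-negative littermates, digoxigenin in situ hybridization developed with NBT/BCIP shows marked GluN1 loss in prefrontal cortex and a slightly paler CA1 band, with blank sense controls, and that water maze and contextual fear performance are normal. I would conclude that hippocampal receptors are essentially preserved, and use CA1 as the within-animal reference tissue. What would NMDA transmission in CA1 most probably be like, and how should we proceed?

Does a slightly paler band mean slightly less GluN1? Not necessarily. NBT/BCIP is an enzymatic precipitate, and its darkness levels off as product builds up. CA1 packs strongly expressing cell bodies into a thin layer, while cortical cells are spread out. The same development time can therefore reveal a cortical loss and leave a badly depleted CA1 looking dark. Do blank sense controls help? They argue against background staining, but say nothing about saturation.

Could the reporter overstate deletion? Yes, since reporters often recombine more readily than other floxed alleles. But this driver evidently removes GluN1 in cortex, it is active in CA1, and the band has visibly faded. I have little reason to think CA1 escaped. Could leftover protein sustain transmission? Perhaps shortly after recombination, but that is unlikely if Cre has been active for weeks.

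What about the normal behaviour? It reassures me only a little. Mice can learn a standard water maze despite extensive loss of hippocampal NMDA receptors. Contextual fear can also be supported by remaining cells and other circuits. Neither task measures CA1 synaptic currents.

So what would I expect from a recording? GluN1 is obligatory, so cells that have lost both copies should have little or no NMDA current, with AMPA transmission still present. Spared neighbours could be normal. Across CA1, I think a substantial reduction is more likely than preservation, although I cannot infer its size from this stain. A potentiator could then look weak in both regions simply because both lack its target.

I would not use CA1 as the intact reference. I would compare each region with the same region in Cre-negative floxed littermates. Before profiling the compound, I would measure NMDA to AMPA current ratios in labelled CA1 cells, unlabelled neighbours and littermate cells at the intended dosing age.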